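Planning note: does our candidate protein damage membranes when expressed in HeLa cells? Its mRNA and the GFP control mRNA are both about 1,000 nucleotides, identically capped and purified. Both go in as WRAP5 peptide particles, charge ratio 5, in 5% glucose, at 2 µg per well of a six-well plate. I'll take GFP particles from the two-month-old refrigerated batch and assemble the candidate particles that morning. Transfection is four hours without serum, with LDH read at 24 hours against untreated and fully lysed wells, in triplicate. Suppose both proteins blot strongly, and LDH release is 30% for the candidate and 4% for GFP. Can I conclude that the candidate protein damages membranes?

To blame the protein, I need the LDH to reflect real leakage and the two treatments to differ only in what gets translated. A gap of 30% against 4%, in triplicate and scaled to untreated and lysed wells, is unlikely to be assay noise. Matching length, cap and purification makes an RNA-driven innate response a less likely explanation, and the blots rule out failed expression. That leaves the carrier, which is nominally identical but two months old in one arm and hours old in the other.

Could that alone give this result? WRAP5 is a cationic, amphipathic peptide that works by interacting with membranes. My 2 µg of RNA is about 6 nmol of phosphate, so a charge ratio of 5 needs 30 nmol of positive charge. At roughly five charges per peptide, in an assumed 1 to 2 mL, that is 3 to 6 µM. Such peptides can injure cells at that level, especially without serum, and some of the excess is probably free or loosely bound. During storage it could adsorb to the tube or become tied up in aggregates. The old GFP batch would then be gentle, while fresh particles would damage cells whatever they encoded.

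I don't know that this batch has changed, and WRAP particles may keep their delivery activity well in the fridge. But a strong GFP band only tells me that enough RNA got in, which could remain true after the surplus peptide was lost. Changing the medium at four hours would remove early LDH, but cells injured by then could still lyse overnight. Untreated wells see no peptide, and triplicates just repeat the same batch difference.

I can't yet conclude that the candidate damages membranes, because carrier toxicity remains a credible explanation for the whole gap. I'll assemble both sets of particles that morning from the same peptide stock and transfect them side by side. If the gap persists, I can reasonably attribute the damage to expressing the candidate, whether through direct membrane action or downstream cell death.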